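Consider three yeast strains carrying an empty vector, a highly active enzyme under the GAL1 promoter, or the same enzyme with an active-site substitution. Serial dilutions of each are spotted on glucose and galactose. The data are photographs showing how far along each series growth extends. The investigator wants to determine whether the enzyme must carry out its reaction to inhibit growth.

Suppose growth fails when abundance times specific activity exceeds a threshold T. Let abundance be L on glucose and H on galactose. Repression is incomplete, so L is positive, although far below H. Give wild type activity a and the mutant activity ra, with r much less than 1.

At abundance E, the strains separate only if raE < T < aE.

For a potent enzyme, raH can exceed T. Both strains then fail on galactose, although catalysis causes all the inhibition. Meanwhile, raL < T < aL can hold, placing the entire difference on the supposed loading control.

The procedure follows from this. Preculture independent transformants in glucose, match their densities, and spot fivefold dilutions on both sugars. Read glucose first, against the vector, and conclude from whichever plate inhibits only wild type. A k-step gap represents about 5^k-fold. If both constructs fail on glucose, lower expression. If both switch from healthy to fully inhibited, test intermediate expression.

This model assumes residual activity and omits noncatalytic harm. Check it by confirming mutant expression and assaying the purified mutant.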